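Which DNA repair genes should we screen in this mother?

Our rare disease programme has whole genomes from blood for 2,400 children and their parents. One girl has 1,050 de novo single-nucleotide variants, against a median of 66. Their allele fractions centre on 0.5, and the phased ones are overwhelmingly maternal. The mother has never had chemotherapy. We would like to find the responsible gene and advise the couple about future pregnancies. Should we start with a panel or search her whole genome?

Hold off on the gene search until you have checked whether the calls sit in one region where the mother's blood has lost heterozygosity. When a clone with a deletion dominates someone's blood, alleles on the deleted haplotype almost disappear from the reads. Her eggs can still carry them, so a daughter may inherit hundreds of variants that seem new. They would be maternal, have fractions near 0.5 and could pass parental depth filters. A count around a thousand makes this the first suspect, although too few cases are known to set a cutoff.

1. Establish the expected count. Fit a negative binomial regression with an identity link: count = b0 + b1 × paternal age + b2 × maternal age. Flag trios whose studentized residuals give P < 0.05/2,400 on a t distribution with 2,397 degrees of freedom.
2. Plot the girl's calls along the chromosomes. This matters most, because true hypermutation is dispersed and a lost haplotype gives one dense block.
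3. Inside any block, compare both parents' heterozygous-to-homozygous ratios with those of other samples. Look for a low ratio and occasional alternate reads in the same parent, including at calls your pipeline rejected. Low depth suggests deletion, but normal depth leaves copy-neutral loss possible.
4. If it remains unclear, genotype another maternal tissue, where inherited variants should be heterozygous. Many should also be known polymorphisms, unless you filtered those out.
5. Mask the block and compare what remains with the age prediction. If they agree, you have no evidence of a raised germline rate, and this count justifies neither a gene search nor different reproductive advice.
6. Drop artifactual and poor-quality trios and refit, since extreme counts can conceal real outliers.

Only if a dispersed excess survives, with phasing significantly more maternal than the usual 23% or so, should you examine mutational signatures and look for biallelic repair defects in her.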